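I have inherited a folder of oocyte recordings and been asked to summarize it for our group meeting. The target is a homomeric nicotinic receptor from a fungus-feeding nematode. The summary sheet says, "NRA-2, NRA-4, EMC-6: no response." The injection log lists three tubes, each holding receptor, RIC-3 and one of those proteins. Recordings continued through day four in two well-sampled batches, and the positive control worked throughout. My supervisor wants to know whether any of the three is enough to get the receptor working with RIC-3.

A row of negatives like this comes from injecting candidate helpers, waiting for expression and applying acetylcholine, so its meaning depends on what shared an oocyte. Had all three gone into the same cells, I could say little about any one of them. Accessory proteins can interfere with each other, and a mixture may be silent even though each member would rescue the receptor.

The log settles that. There were three tubes with one candidate apiece, and the names only came together on the summary sheet. No candidate could have masked another. The control shows that the oocytes could express a receptor, and day four allowed reasonable time for a weak current to emerge.

I can therefore read the negatives at face value, with no need to repeat the screen. My slide will say that none of the three, added individually to RIC-3, gave detectable current under these conditions. For further work I will propose pairs, followed by a chimera carrying the large intracellular loop of a relative that expresses well.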